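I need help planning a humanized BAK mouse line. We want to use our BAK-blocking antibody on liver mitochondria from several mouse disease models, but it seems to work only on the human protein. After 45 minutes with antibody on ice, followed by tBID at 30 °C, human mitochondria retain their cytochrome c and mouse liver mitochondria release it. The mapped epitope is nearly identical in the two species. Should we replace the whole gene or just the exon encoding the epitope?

Hold off on both designs, because your data do not yet show that you need a new mouse. An ortholog that binds slowly can stay mostly free on ice. Adding tBID then activates it, which can remove the epitope, and released cytochrome c cannot be recalled. Even a conserved epitope can bind slowly, perhaps because a neighboring loop has to shift.

First give mouse and human mitochondria 5 µg of antibody per 50 µL for 30 minutes at 30 °C, before any tBID goes in. Keep a parallel set on ice. Take aliquots for a native gel shift, then add tBID and measure release. Also warm samples without tBID, with and without antibody, to confirm that the mitochondria stay intact.

If mouse binding and protection rise together, your existing models may serve. If protection is partial, lengthen the warm incubation until binding levels off, and then increase the antibody. Return to the knock-in design only if useful inhibition remains out of reach. Warming is supported by just one antibody's behavior, but checking takes days and a mouse line takes many months.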